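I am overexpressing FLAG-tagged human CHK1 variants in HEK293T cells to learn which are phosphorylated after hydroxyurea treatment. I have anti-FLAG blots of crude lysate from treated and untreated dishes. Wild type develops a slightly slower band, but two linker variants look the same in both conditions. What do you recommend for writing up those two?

Leave both unresolved for now. A small phosphorylated fraction can escape a lysate blot even beside a shifting wild type. Immunoprecipitate FLAG from about 10 mg of treated and untreated lysate protein, with phosphatase inhibitors, then blot for human phospho-S345 and for FLAG. Even a faint band is positive if it is reproducibly induced. Write "no detectable S345 phosphorylation" only if it is absent despite comparable recovery, a responding wild type, and S345A and vector controls without phospho-signal. The amount comes from limited fission yeast evidence, so check your sensitivity by diluting treated wild type.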